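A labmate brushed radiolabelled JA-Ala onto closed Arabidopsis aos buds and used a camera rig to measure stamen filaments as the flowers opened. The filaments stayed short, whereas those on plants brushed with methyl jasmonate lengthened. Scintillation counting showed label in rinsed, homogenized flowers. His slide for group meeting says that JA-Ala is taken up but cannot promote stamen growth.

The slide needs a control in which JA-Ile is brushed on identically and restores elongation. Applied outside buds, even this active hormone barely restores fertility, probably because little reaches the stamens in time. Volatile methyl jasmonate cannot vouch for a conjugate, and label in a homogenate could be in sepals or breakdown products. He should run JA-Ile at the same dose and schedule. If it fails, he can try the unproven option of dosing inside buds, then retest JA-Ala once JA-Ile works repeatedly. Meanwhile, the slide should say "inconclusive".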